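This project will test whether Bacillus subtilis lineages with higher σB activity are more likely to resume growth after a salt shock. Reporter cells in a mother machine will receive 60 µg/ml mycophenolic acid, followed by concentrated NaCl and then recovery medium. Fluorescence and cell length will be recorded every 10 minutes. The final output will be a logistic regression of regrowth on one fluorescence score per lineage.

Reporter traces under this dose of mycophenolic acid rise over hours, reaching half their maximum near 190 minutes and then remaining elevated. A first-hour score, suitable for the transient response to 40 µM CCCP (half-maximal near 20 minutes), would feed mostly baseline noise into the regression and could hide a real association.

Because those timings rest on one setup, we will first image a drug-only pilot for at least 10 hours. The plateau will be defined as the period when (mean signal − baseline)/(maximum − baseline) stays above 0.9. Salt will arrive at least an hour into that period, provisionally seven hours after the drug. Pump switches will be advanced by the dye-measured tubing delay.

The predictor will be each lineage's mean over the last five frames before salt arrives, minus its pre-stress baseline. We will confirm that the population mean is flat across those frames. Exclusions will use pre-challenge images only. Elongation rate will be a covariate, since prolonged nucleotide depletion could affect regrowth independently, and DMSO and ΔrsbP controls will test specificity.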